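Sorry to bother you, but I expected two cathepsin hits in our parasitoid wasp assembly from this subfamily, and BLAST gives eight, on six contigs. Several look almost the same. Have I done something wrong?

Probably not. BLAST often picks up related cathepsins, and the near-identical hits are most likely the two alleles of a gene assembled separately, especially if several wasps were pooled. I'd check these in order:

1. Look at the coordinates. Neighbouring hits covering successive parts of your query are usually exons of one gene, so your eight hits may be only six loci. If you searched predicted proteins, keep one isoform per gene.
2. Search each full protein against Swiss-Prot and annotated Nasonia proteins, and set aside those matching another subfamily better. A small tree will settle close calls.
3. Map the genomic reads back and compare depth with single-copy genes. Near-identical copies at about half depth with matching flanks are probably alleles, so count them once. Normal depth and different flanks suggest real duplicates. If you sequenced one haploid male, alleles are ruled out.

If you don't have the reads, compare the flanks and run BUSCO. Duplication above about 5% suggests redundancy across the assembly, which is worth raising with whoever built it. Keep any copies that pass these checks, since cathepsins do expand in insects.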